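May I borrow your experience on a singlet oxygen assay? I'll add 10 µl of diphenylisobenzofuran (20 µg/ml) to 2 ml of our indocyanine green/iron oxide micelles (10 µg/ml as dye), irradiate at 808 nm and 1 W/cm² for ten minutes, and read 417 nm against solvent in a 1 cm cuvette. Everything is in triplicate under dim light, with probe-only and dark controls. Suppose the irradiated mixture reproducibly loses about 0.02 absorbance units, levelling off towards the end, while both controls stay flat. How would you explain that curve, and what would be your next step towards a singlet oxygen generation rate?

A fall that levels off looks like the probe being used up, so I'll first check how much signal the probe can supply. Ten microlitres at 20 µg/ml is 0.2 µg, giving about 0.1 µg/ml in the cuvette, or 0.37 µM at 270 g/mol. With an extinction coefficient of roughly 23,000 per molar per centimetre, its entire absorbance is only about 0.008. Even complete destruction would explain less than half of your 0.02 loss.

What else could change? Indocyanine green is present at about 13 µM, some 35 times the probe concentration. It absorbs weakly at 417 nm and degrades under strong 808 nm light, so a change of only about 1,000 to 1,500 in its extinction coefficient there would be enough. Heating could also alter the micelles or the dispersion of the iron oxide, which absorbs and scatters at this wavelength. Either effect could plausibly be this large, and neither control would reveal it, because one lacks micelles and the other lacks irradiation.

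I therefore read the curve as mostly a laser-induced change in the micelles' own background, probably levelling off as the dye bleaches or the temperature settles. Singlet oxygen may well be forming, but this curve can't give its rate. My next step would be to irradiate micelles with the probe's solvent but no probe, recording full spectra and temperature. I would then raise the probe to roughly 30 to 40 µM, for example with 10 µl of a 2 mg/ml stock, checking that it stays dissolved and adds a stable absorbance near 0.8. I would read at short intervals, subtract the matched irradiated blank, and convert the initial slope using an extinction coefficient measured in that medium. That gives a probe consumption rate, and an absolute singlet oxygen rate also needs the trapping efficiency or a reference sensitiser under matched conditions.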